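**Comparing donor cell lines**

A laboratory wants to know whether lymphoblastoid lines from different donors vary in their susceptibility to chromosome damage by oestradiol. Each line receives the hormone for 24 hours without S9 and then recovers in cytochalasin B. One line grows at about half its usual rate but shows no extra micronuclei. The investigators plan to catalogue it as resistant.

Micronuclei form when cells divide, and oestradiol delays division. This may explain why a day's treatment can yield no increase despite evident cytotoxicity. Recovery in hormone-free medium does not compensate for the short exposure.

Before assigning resistance, treat the line for 48 hours, at concentrations reaching about 50% relative population doubling. Remove the hormone, culture for approximately 23 hours with cytochalasin B, and score against controls harvested simultaneously. This schedule has support in very few cell lines, so retain the shorter treatment to check whether duration changes the answer.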